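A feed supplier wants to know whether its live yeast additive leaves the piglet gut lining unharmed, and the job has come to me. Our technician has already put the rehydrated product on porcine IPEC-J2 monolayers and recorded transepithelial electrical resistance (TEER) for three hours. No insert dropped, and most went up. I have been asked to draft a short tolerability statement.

The natural first move is to pass the additive because resistance never fell. Yet on Caco-2 cells, live yeast inflate TEER for roughly six hours, perhaps by accumulating there, even when junctions are opening. I can't assume pig cells are exempt, so I'll check directly.

I'll dose Lucifer Yellow apically at 1 mg/mL with the product and follow basal fluorescence hourly from zero to at least seven hours. If its increase reliably exceeds 100% of the untreated increase, the barrier leaks. Dye crosses slowly, so an early negative won't justify signing off.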